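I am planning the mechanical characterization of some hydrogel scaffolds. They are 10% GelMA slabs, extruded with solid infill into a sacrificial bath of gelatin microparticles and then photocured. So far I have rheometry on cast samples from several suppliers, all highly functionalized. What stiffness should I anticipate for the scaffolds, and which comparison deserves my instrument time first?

Compare printed with cast samples first, since fabrication route can outweigh supplier or functionalization. Provisionally, expect a fifteenth to a twentieth of the cast storage modulus, possibly less. Solid infill specifies only where the nozzle travels, and bath particles likely leave voids throughout the gel as they melt.

Test three independent print runs after bath removal, alongside castings of identical ink under identical conditions. Also compare wet mass divided by freeze-dried mass after a day in medium at 37 °C. Roughly doubled swelling fits severe softening. The provisional factor is thinly supported, so substitute your measured ratio.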